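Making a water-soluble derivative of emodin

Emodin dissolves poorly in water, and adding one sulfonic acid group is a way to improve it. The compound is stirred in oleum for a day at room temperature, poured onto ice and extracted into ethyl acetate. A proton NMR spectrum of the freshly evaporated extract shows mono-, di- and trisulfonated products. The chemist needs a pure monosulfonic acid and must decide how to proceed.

Stir the whole crude, unneutralized, in acetonitrile/hexane at room temperature before purifying it. Sulfonation is reversible, and away from oleum both di- and trisulfonated emodin shed their extra groups within about three hours. No disulfonated isomer persists, and essentially one monosulfonic acid remains. Immediate separation would therefore discard material that is about to become product. Check by NMR at one and three hours, sampling both layers and any solid, and chromatograph once the polysulfonated signals have gone. This behavior is established only for emodin, so follow any other substrate over time.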